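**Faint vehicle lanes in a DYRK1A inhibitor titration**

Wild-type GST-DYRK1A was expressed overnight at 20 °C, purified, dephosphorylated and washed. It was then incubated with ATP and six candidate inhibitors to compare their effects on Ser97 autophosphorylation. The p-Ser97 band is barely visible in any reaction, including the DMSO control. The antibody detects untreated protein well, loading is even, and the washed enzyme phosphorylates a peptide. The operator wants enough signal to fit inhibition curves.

The telling detail is that the kinase had finished folding before the assay began. DYRK1A phosphorylates Ser97 during folding and essentially cannot repeat the step, however active it remains towards peptides.

**Remake the protein.** Introduce Y319E or Y319D and express it in E. coli at 6 °C for 24 hours, using a cold-shock vector and 1 mM IPTG. Keep the purification cold and skip the phosphatase. Chilling postpones Ser97 phosphorylation, while the substitution imitates its apparent prerequisite, a phosphorylated activation-loop tyrosine.

**Avoid two near misses.** Simply growing the wild type colder gives no p-Ser97 response, even though ATP shifts its band. Putting the acidic residue at Tyr321 makes the protein aggregate.

**Verify the repair.** Give both cold-expressed proteins two hours at 37 °C with or without 100 µM ATP. Expect similar peptide activity from mutant and wild type, but a p-Ser97 increase only in the mutant.

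**Repeat the titration.** Add inhibitors before ATP, and stay at 100 µM because 1 mM can weaken inhibition. Confirm hits on wild type in cells, dosing before induction, since the mutant is probably only a partial model.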